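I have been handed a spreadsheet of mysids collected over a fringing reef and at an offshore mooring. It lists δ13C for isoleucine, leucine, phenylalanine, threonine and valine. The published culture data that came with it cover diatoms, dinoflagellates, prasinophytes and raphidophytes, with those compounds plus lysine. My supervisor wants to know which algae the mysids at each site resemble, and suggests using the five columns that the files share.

These numbers originate in algae, which build essential amino acids with characteristic carbon isotope patterns that pass almost unchanged into animals. Trimming a panel causes trouble when it removes the compound that distinguishes two sources. For these groups, that would be isoleucine, without which diatoms overlap prasinophytes and a difference between reef and offshore feeding could vanish.

My spreadsheet has isoleucine. The only loss is lysine, which helps a little, but all four groups separate without it. The shared columns will do, and I see no reason to request new measurements or pool any sources.

I will remove lysine from the culture table, then subtract each sample's mean over the remaining five from its values, treating cultures and mysids alike. After dropping one redundant centred column, I will fit the linear discriminant analysis, read its leave-one-out confusion matrix as I always do, and classify the mysids. I will flag animals far from every cluster, since cyanobacteria are not represented, and describe the assignments as resemblance rather than shares of the diet.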